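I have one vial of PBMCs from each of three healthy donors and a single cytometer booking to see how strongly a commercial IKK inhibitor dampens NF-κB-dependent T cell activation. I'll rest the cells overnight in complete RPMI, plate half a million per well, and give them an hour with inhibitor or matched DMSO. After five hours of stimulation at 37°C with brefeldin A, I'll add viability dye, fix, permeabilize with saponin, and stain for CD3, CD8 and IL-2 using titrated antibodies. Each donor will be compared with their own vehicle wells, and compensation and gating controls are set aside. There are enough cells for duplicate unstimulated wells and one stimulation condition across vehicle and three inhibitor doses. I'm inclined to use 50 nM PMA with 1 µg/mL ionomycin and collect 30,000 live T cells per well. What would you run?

The main question about PMA and ionomycin is whether they bypass the step you are inhibiting. They skip the receptor and its proximal kinases, which makes them misleading for drugs acting there, but PMA reaches NF-κB through PKCθ, the CARMA1 complex and then IKK. Your target therefore remains in the path, and IL-2 transcription depends on NF-κB alongside NFAT and AP-1. Such a strong stimulus could make the inhibitor look somewhat less potent than it would against antigen, but 50 nM is about 31 ng/mL, an ordinary dose. Switching to CD3 and CD28 antibodies would probably give far fewer IL-2 producers at five hours, leaving less room to measure a decline.

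The usual staining problems also seem to be covered. PMA lowers surface CD4, but you can take CD3-positive, CD8-negative cells as a reasonable stand-in, and staining after permeabilization should recover internalized CD3. Brefeldin A would interfere with a surface activation marker, whereas it is just what IL-2 needs. Thawed cells can respond poorly, but they get an overnight rest, and each donor's vehicle wells absorb differences in recovery. Overt drug toxicity should show in the viability dye, which goes on before fixation. With 30,000 live T cells, you should have thousands of positive events in vehicle wells, so counting error will be small beside donor variation.

I would run it as you have written it, with 50 nM PMA and 1 µg/mL ionomycin across vehicle and the three doses. I am fairly confident that an active inhibitor will give a graded fall in the IL-2-positive fraction relative to each donor's vehicle, and I see nothing here that justifies spending cells on another condition.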